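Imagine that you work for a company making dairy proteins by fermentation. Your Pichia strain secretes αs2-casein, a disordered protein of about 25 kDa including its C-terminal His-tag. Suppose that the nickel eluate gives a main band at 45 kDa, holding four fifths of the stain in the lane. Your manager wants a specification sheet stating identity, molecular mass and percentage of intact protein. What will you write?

Write "80 percent intact" and you may be certifying a fragment as the product, with the wrong molecular mass besides. All you have measured is one band's share of the stain.

You might object that a broken chain ought to run lower. But when yeast secretes a disordered protein, O-linked mannose can slow a fragment until it appears larger than the complete polypeptide. You might add that it bound nickel. Yet pieces with no tag can copurify, even under strongly denaturing conditions.

So each end needs its own evidence. Reduce the eluate and make two blots, one for casein and one for His, including a tagged standard at a similar load. If the casein antibody sees your band and the His antibody sees only the standard, suspect truncation. Then obtain N-terminal sequence from every major band, the top one included, and watch for more than one start within a band.

While you wait, the sheet should read "main band, apparent mass 45 kDa, length unassigned." When the results arrive, count as intact only the material for which both ends are supported.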